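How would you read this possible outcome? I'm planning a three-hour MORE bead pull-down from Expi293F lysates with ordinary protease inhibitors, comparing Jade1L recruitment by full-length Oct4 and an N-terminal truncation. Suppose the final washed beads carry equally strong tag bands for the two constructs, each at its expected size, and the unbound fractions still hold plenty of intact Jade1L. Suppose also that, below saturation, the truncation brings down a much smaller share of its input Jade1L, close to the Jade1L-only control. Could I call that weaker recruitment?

Yes, you could. The usual worry with this kind of result is that the shortened bait never made it to the end of the experiment. Oct4 without its first 130 residues appears to be degraded in Expi293F lysate during bead incubation, and a starting input cannot expose that. People add 20 µg/mL MG-132 to long pull-downs as a precaution against mistaking an absent bait for an ineffective one.

Your scenario settles the matter, because you would be measuring the bait on the washed beads after the incubation was over. The truncation would be there, at the right size and in the same amount as full-length Oct4, with intact Jade1L still available to it. Missing protein could not explain the difference, so there would be no reason to repeat the experiment with MG-132.

Do the normal calculation. Take bound Jade1L as a fraction of input for each construct, and subtract the fraction from your Jade1L-only control. Present those values next to the tag blot, and report that the truncation recruits less Jade1L to MORE DNA under your conditions.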